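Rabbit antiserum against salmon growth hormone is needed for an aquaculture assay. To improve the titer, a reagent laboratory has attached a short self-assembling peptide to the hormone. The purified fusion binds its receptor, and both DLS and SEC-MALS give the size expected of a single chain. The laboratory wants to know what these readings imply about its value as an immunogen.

Calling the fusion useless would confuse size in buffer with immunogenicity. For weak pairing, [dimer]/[monomer] = [monomer]/Kd, so samples far below Kd read as monomers. Crowded tissue might favor association, though this is unproven. It follows that sizing cannot exclude a stronger response. Any oligomers could also grip neighboring immobilized receptors, slowing dissociation, or linger in lymph nodes, which makes replicated off-rates and 72-hour retention tentative clues. Keep the fusion, immunize rabbits with fused or unfused hormone at matched dose and adjuvant, and compare their titers.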